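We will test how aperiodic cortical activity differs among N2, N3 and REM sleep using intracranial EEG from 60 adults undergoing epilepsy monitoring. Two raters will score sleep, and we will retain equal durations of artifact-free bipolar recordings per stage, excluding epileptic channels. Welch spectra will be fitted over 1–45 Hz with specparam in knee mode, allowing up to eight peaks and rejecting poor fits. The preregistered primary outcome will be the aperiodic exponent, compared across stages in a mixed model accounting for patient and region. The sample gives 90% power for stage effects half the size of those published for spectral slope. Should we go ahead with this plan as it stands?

The recordings reach the fitting stage in good condition. Two raters limit staging error, bipolar referencing reduces shared signals, and excluding epileptic channels limits pathological contamination. Equal durations give comparable spectral precision, while the mixed model addresses clustering within patients. Eight peaks should be ample for spindles and other rhythms.

The fit then divides each aperiodic spectrum among an offset, a knee and an exponent, and only the exponent reaches the primary test. In knee mode, that exponent describes the decline above the bend. A conventional spectral slope describes the tilt across the whole fitted band, so it also changes when the bend moves. For example, two spectra with an exponent of 3 and knees at 2 and 10 Hz have very different slopes over 1–45 Hz, yet are identical on the proposed outcome.

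This possibility is especially relevant to sleep. The knee reflects the timescale of neural activity, which can be expected to lengthen in N3 relative to REM. Much of a real stage difference could therefore pass into a parameter that is never tested. Where the knee approaches or falls below 1 Hz, it also becomes poorly constrained, and errors in knee and exponent can trade off. Rejecting poor fits offers no protection, because all these curves may fit well. Nor does the power calculation help, since published slope effects may include the very knee shifts that this model removes from the exponent.

As written, the study runs a substantial risk of reporting little or misleading stage dependence despite large changes in aperiodic activity. The preregistration should be amended before proceeding, keeping the recordings and fitting method. The primary test should assess knee frequency and exponent jointly, treating knees below the fitted range as censored instead of discarding them, and power should be recalculated for that joint outcome.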